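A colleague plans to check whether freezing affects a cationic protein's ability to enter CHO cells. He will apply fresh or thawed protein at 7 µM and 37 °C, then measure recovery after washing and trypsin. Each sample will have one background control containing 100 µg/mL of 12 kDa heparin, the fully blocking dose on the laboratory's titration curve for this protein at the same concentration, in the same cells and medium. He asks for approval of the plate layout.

The single heparin dose is appropriate here. Such a control becomes risky when nobody knows where it lies on the dose curve. Long-chain heparin at low concentrations can increase the recovery of a cationic protein from CHO cells at 37 °C by up to five times, even though high concentrations block that same protein. With another cationic peptide, low concentrations already inhibit. A new system thus needs a titration, and a calculated protein-to-chain ratio is no replacement for one.

His dose, however, comes from exactly such a titration, with the protein, concentration, cells and medium unchanged. It is known to block, and repeating the series would use up material without helping to answer his question about storage. He is also making no claim that entry requires heparan sulfate, which would need its own comparison using heparinases or glycosaminoglycan-deficient cells.

He should run fresh and thawed samples on the same plate, in replicate, and compare their recovery above the heparin background. The layout is approved with its one control dose of 100 µg/mL.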